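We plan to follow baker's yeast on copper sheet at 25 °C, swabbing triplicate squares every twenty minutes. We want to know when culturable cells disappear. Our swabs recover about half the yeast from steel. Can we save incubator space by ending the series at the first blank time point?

This stopping rule depends on a sensitivity measured on another material. Such figures assume that new cases behave like old ones, much as a chamber setting that safely warms one mouse strain can overheat another. If steel overstates recovery from copper, we will stop early and report too fast a kill.

With bacteria, contact plating of copper can give 100–1,000 times more colonies than swabbing, while the methods nearly agree on steel. Injured cells probably recover on gel but die during elution. Whether yeast does likewise needs checking.

Pilot swabs and contact plates on separate, equal squares of both metals, continuing well beyond the first blank swab. If contact colonies persist on copper, extend the schedule until they too fall below detection, and report each method's endpoint separately.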